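In glucose-grown budding yeast, adding 0.02% sodium azide directly to the culture slows the GFA1 messenger RNA particle and the POA1 chromosome locus about twice as much as giving the same dose in fresh glucose medium after a sugar-free wash. Azide is used to deplete ATP, so treating equal doses as equivalent can lead to conflicting conclusions about whether motion needs energy.

The two protocols acidify the cell interior very differently, which may explain the gap. Alternatively, pH may be only a marker of differences in azide uptake or cell shrinkage. Whether washing itself or dilution into fresh medium matters is unknown.

To check your system, split one log-phase culture between the two protocols, each with its own no-azide control. Match cell density and medium pH (about 5.8). Track one reporter after 30 minutes, imaging every 0.5 seconds for a minute. Calculate slowing as 1 − K(treated)/K(control), where K is the effective diffusion coefficient. If slowing is the same, use either protocol for that reporter under those conditions. If it differs, keep to one, and measure ATP (luciferase assay), internal pH (calibrated pHluorin) and cell volume before naming a cause.

To match the ATP drop of glucose starvation, roughly 70%, use the wash protocol:

1. Pellet log-phase cells and resuspend them in 1 mL of sugar-free medium.
2. Wash four more times, using two 2-minute spins at 6000 rpm, then two 1-minute spins.
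3. Dilute into 2% glucose medium with 0.02% azide at about pH 5.8, and measure after 30 minutes.

This gives only about half of starvation's slowing. It also lowers internal pH by about one unit, so it does not change ATP alone.

Acidifying or shrinking cells can slow particles with little ATP loss. A workable acidification control is 2–8 mM potassium sorbate for 30 minutes in pH 5.0 medium, although sorbate also shrinks cells more as the dose rises. To shrink cells with little pH change, use 0.4–0.8 M NaCl for 10 minutes.

The gap isn't established for other particles, strains, doses, media, microbes or mammalian cells, or for other energy poisons such as dinitrophenol. In those cases, keep delivery constant, which costs nothing, and run the check before comparing results across protocols. You can ignore delivery when azide is just a preservative.

Whenever you measure motion under azide, choose one protocol, report it exactly, and do not treat slowing alone as proof of ATP-driven motion.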